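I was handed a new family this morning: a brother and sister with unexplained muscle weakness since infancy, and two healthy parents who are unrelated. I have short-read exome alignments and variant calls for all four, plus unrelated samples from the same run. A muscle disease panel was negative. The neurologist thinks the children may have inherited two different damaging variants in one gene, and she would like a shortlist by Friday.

A parent can carry an allele and still be called homozygous reference, especially near homopolymers, where reads slip and align ambiguously. If I insist on one call from each parent, and each carrier is missed independently with probability m, I lose 1 − (1 − m)², roughly 2m, of the true pairs seen in the children. Allowing blank genotypes won't rescue false reference calls.

So I'll start with the children and list every gene where they share at least two rare heterozygous coding or splice-region variants, with no parental conditions and no restriction to disease genes. Then I'll tag each variant as called in the father, mother, both or neither. Pairs with one from each parent go on top, but pairs containing a "neither" stay. That tag suggests a missed call, a shared artifact or parental mosaicism, since the same mutation is very unlikely to arise twice.

For each of those, I'll open all four alignments regardless of genotype quality and compare alternate read counts, depth, strand balance and nearby indels. A parent whose reads resemble the children's probably transmitted it. Poor coverage leaves the question open, and the same signal in the unrelated samples points to an artifact.

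I'll reject on inheritance only with read support, such as a healthy parent plainly carrying both variants, assuming complete penetrance. One database homozygote beside a repeat won't put me off, as that call could be wrong too. Survivors need Sanger sequencing in all four, and RNA testing if splicing is implicated.

My list will be longer, with cis pairs and artifacts in it. Evidence for this approach is thin, and I don't know whether joint genotyping would prevent the misses. I'll count well-supported shared variants lacking a parental call, inside and outside repeats, and account for every gene strict filtering would remove. Alleles missed in the children remain invisible, and homozygous variants and deletions need their own searches.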